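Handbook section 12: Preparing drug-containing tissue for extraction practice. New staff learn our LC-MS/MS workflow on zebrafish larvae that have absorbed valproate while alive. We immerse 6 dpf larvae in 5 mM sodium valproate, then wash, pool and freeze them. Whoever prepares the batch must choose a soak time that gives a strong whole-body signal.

These larvae already have working livers and kidneys, so longer soaking may leave less drug inside.

1. Start with a 1 h soak, because levels at 5 min, 1 h and 18 h can run roughly 1 : 3 : 1 in a constant bath.
2. Calibrate in larval matrix for 5–500 µM in tissue, because uptake is low. Expect 2–3% of the bath at 1 h and about 1% overnight.
3. Pilot those three times, plus 3 h and 8 h, because the peak time is unknown and results differ between laboratories.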